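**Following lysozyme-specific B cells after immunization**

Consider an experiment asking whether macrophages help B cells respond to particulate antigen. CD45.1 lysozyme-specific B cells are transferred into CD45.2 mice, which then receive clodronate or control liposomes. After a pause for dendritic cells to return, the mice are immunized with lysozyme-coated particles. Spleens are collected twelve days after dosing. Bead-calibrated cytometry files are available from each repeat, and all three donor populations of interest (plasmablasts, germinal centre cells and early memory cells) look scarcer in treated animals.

A count per spleen arises from two quantities: how many B cells the organ holds, and what fraction of them belong to the subset. Consequently:

Fold change in count = fold change in total B cells × fold change in frequency among B cells.

Clodronate can sharply lower the first term, even after dendritic cells have returned. If responders shrink along with a pool reduced to a quarter, normal priming looks like a fourfold failure, and a twofold defect looks eightfold. The analysis must separate the terms.

1. Use the beads to obtain total lymphocytes and B cells per spleen, and present these as a result of their own. Extend the B cell gate to CD19-low, CD138-positive cells so that plasmablasts are retained.

2. If the pool is smaller after treatment, make the principal readout 100 × donor subset events ÷ total B cell events from the same spleen. This step matters most. Where donors make up a substantial part of the pool, divide by host B cells.

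3. Examine unimmunized recipients of each liposome preparation. Similar donor frequencies justify step 2. Similar donor numbers amid host losses mean that it would inflate the treated response, so retain counts. When both differ, divide each responding count by the mean unimmunized donor count for its treatment.

4. Express each subset as a percentage of all donor cells. Uniform loss leaves this composition intact.

5. Test the log-transformed normalized values, blocking by experiment, and display individual mice beside the totals and composition.

A subset that merely follows the pool gives no evidence of a specific need for macrophages. One that declines in both steps 2 and 4 suggests a selective effect. Counts remain suitable when cellularity is stable or total output is the question. Support for this approach is thin and findings vary between laboratories, so let steps 1 and 3 establish whether it applies to your mice.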